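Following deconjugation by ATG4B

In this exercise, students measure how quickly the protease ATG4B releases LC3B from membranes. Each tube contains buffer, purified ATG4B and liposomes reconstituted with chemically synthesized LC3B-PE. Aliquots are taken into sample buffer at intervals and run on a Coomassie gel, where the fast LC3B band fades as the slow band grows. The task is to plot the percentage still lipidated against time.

A fast LC3B band can hold both lipidated protein and soluble AMPylated protein whenever ATG7 and ATP have been present. Such samples need their liposomes pelleted, with a no-ATG3 control, before the band can be interpreted.

Here the substrate was made chemically, and the tubes contain neither ATG7 nor ATP, so the intermediate has no source. Quantify the unfractionated aliquots directly. Subtract gel background, stay within the stain's linear range, and plot 100 × fast band / (fast band + slow band) for each time point.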